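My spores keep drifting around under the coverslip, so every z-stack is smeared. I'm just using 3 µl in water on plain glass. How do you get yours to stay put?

Put them on an agarose pad, which holds them gently against the coverslip.

- Melt 1.5% agarose in water and set about 100 µl between two slides, using a couple of tape layers as spacers.
- Slide off the top one, add 1 µl of spores and wait until the drop has just disappeared. Excess liquid is the usual reason they still move.
- Add a No. 1.5 coverslip, seal with VALAP and allow five minutes to settle, since a drying pad creeps.

If you need them in liquid, coat a coverslip with 0.01% poly-L-lysine for 15 minutes, rinse and dry it, then let the spores attach for 15 minutes and rinse off the loose ones. If the whole field moves together during a stack, clip the slide down and check that the objective isn't pushing the coverslip.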